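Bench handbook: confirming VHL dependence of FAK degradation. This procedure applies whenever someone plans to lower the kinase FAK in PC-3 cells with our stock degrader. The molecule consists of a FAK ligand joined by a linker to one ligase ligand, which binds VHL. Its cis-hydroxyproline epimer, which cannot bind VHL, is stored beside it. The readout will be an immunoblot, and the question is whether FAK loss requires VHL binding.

1. Use the epimer as the control. Epimers can mislead when a second ligase keeps working, as with AB3067, whose epimer outperforms it against BRD4 in HEK293 cells while recruiting CRBN. Our molecule recruits only VHL, so no other arm can mask the loss.
2. Apply vehicle, degrader and epimer for equal times, matching the compounds' doses so that the lanes are comparable.
3. Normalize FAK to total protein to correct for loading.
4. If the degrader lowers FAK and the epimer does not, record that degradation requires VHL binding.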